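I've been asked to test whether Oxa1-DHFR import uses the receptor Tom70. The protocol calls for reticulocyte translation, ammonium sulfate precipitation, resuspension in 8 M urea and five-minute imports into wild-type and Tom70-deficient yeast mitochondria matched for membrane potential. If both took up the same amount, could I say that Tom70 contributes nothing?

Unequal energisation could confuse things, but the preparations are matched. I'm less comfortable with testing an interaction after a disruptive workup, because easily broken links vanish and then seem never to have mattered. A protein that forms foci in mildly heated yeast can be absent from pelleted stress granules, probably having fallen off during lysis.

My vulnerable link is to TOMM34, a lysate co-chaperone that binds Oxa1's presequence and promotes import partly through Tom70. If the workup removes it, I suspect wild-type import would fall towards the mutant's, and I'd wrongly dismiss the receptor.

So I couldn't say that. Precipitation and urea lower import with this strong presequence, probably through loss of targeting factors. I'll keep the precursor in undiluted lysate and add it last, at 1% by volume, to each set of energised mitochondria at 30°C. If Tom70 contributes, that comparison should show less import in the mutant.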